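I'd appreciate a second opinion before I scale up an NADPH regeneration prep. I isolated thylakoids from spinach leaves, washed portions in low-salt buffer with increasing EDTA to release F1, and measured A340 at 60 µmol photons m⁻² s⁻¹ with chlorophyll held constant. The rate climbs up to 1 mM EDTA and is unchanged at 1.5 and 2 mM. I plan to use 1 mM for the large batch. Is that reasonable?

Yes, go ahead with 1 mM. A plateau like this is deceptive when the membranes come from cyanobacteria and the light is modest. There, EDTA removes phycobilisomes along with F1, so declining light capture masks the uncoupling gain until the antennae are added back. Your membranes come from spinach, which has no phycobilisomes. Its chlorophyll-binding antennae sit within the membrane and stay there during an EDTA wash. You have no antennae to replace, and you can read your curve in the ordinary way.

Scale up with the same chlorophyll concentration, buffer, temperature and incubation time that you used for the titration. Wash out the EDTA as before, and keep an untreated portion from the same leaves. Measure initial A340 slopes for both at equal chlorophyll, subtracting a dark control.

As a routine check, give some of the untreated portion a chemical uncoupler such as FCCP. If the large batch comes close to that rate, it is ready to use. If it falls well short, look for incomplete F1 release or handling damage.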